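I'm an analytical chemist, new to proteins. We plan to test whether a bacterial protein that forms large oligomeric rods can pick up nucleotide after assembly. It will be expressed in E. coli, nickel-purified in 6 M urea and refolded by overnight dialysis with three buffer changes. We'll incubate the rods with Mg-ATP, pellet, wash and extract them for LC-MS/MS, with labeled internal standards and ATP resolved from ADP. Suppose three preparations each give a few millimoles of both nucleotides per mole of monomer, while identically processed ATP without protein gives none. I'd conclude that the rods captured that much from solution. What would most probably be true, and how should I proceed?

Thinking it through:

A few millimoles per mole is one nucleotide per several hundred monomers, so even a tiny side source could explain everything. Your internal standards cover matrix suppression, and chromatographic separation rules out ATP fragmenting in the source and posing as ADP. I'd trust the amounts, which leaves their origin.

The protein-free blank shows that ATP doesn't persist on the tubes. It makes no pellet, so it can't exclude trapped incubation liquid. Washing should reduce that, though, and trapped liquid should contain mostly ATP unless something hydrolyzes it. Comparable ADP suggests either hydrolysis or nucleotide with a different history.

Going further back, the protein was made in cytoplasm containing millimolar ATP along with ADP. It is natural to assume that urea and dialysis erase that exposure, but 6 M urea does not always fully dismantle stable oligomers. A small resistant fraction could carry nucleotide through the nickel column. Dialysis removes only what is free, and assembling rods could enclose the remainder. Pelleting then collects exactly that protected material, and extraction releases it. More than 99 percent of monomers could be empty and you would still see your signal, reproducibly in all three preparations and with a clean blank.

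I therefore think it more likely than not that much of this nucleotide came from E. coli and was there before incubation. The result would not establish uptake after assembly.

Split each preparation and process one half with magnesium but no ATP, to measure the starting load. Incubate the other half with ATP labeled in the adenosine portion, at a mass distinct from your internal standards. Unlabeled ATP and ADP in both halves would indicate carryover from the cells. Only labeled nucleotide that persists through washing should count toward capture from solution.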